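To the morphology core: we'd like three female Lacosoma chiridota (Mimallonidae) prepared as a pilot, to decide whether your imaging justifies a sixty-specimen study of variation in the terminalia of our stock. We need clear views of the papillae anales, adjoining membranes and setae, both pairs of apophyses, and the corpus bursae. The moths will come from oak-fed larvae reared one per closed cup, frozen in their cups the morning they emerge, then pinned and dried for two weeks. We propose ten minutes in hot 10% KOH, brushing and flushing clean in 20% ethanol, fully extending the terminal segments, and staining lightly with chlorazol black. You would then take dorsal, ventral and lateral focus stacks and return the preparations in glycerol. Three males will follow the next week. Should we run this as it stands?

Rearing one moth per closed cup and freezing it at emergence ensures that the females are unmated and have had little or no chance to lay. The corpus bursae will therefore not have been stretched by a spermatophore and may be small or folded. It should still be present and stainable, and a uniform reproductive state helps a study of variation. The same history spares the papillae and setae from oviposition wear.

Freshly emerged cuticle could be somewhat soft, but the apophyses and setae are formed before emergence, and chlorazol black supplies contrast to pale membranes. Retained eggs and meconium may crowd the abdomen, and eggshells resist KOH, but removing them is ordinary dissection work. Freezing and drying damage mainly the soft tissue that digestion removes anyway.

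Hot KOH also softens and bleaches cuticle, although ten minutes is a conventional exposure for a dried abdomen. Brushing can remove setae along with scales, yet the setae of the papillae generally withstand routine cleaning, and losses would show as empty sockets. The dilute ethanol keeps membranes pliable for extension. Extension shifts the apophyses relative to one another, but it leaves their lengths unchanged and exposes the requested membranes. Glycerol permits some drift during stacking, while also preserving the depth and freedom of rotation needed for three views. Any such defect would be visible in the images, which is what the pilot is meant to assess.

Three females cannot characterize variation, but they can show whether the structures are resolved in material from the stock to be studied. The males arrive separately and have no bearing on that judgment.

Confidence is high that this will be a fair test of the imaging. Run it as it stands.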